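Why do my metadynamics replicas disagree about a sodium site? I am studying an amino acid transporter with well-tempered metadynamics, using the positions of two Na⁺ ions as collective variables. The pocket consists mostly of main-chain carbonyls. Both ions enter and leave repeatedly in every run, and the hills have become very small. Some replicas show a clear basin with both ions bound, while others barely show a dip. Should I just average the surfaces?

Averaging could blur different protein conformations together. A residue donating a carbonyl may have a side chain that points away from sodium but reshapes the pocket when it rotates. Your hills don't directly accelerate that rotation, so an undersampled rotamer can erase the basin. Plot those residues' torsions for each replica. If one rarely switches, repeat the metadynamics with it restrained in each rotamer, keeping the surfaces separate. Afterward, obtain the free energy along that torsion with zero, one and two ions held in place. Whichever rotamer deepens the two-ion basin should gain population when both are bound.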